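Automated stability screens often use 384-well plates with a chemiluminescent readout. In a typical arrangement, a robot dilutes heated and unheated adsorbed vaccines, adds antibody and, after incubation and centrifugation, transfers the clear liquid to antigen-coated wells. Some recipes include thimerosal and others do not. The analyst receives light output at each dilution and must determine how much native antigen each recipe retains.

Give every recipe its own unheated control, complete with preservative, and dilute it exactly like the heated material. Fit the control to a four-parameter logistic, impose its plateaus and slope on that recipe alone, and calculate percent retained as 100 × control EC50/sample EC50.

A universal preservative-free calibrator saves wells but risks inflating potency. The robot transfers thimerosal along with free antibody, and it can diminish maximum binding and alter curve steepness. Dimmer wells then imply more antigen. The magnitude in luminescent assays is uncertain, so overlay the unheated curves to assess it.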